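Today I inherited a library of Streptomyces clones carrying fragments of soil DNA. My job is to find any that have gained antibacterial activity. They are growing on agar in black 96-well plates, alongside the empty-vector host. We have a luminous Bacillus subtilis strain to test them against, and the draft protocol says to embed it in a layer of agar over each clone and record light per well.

I will swap that layer for 100 µL of broth holding 5 × 10^5 reporter CFU/mL. Otherwise, a product that barely diffuses could leave a lit fringe of survivors, and the well total would hide my clone.

The host may dim Bacillus just by competing, so I will wait 24 and 48 hours, humidified at 30°C, and demand background readings: at most the reporter-free blank mean plus four blank standard deviations. I do not know how this pairing behaves, so I will first check the empty-vector host and a known hydrophobic-antibiotic producer.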